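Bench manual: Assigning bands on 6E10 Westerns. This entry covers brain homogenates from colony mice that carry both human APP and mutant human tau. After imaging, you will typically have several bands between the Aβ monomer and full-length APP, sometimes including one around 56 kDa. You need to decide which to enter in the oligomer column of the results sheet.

Most people begin by accepting any band missing from wild-type. However, wild-type also lacks human tau, and mice with only a mutant tau transgene can show 6E10 signal near 55 kDa. This has been seen in just one line, and tau binding remains unproven.

1. Always include a tau-only transgenic matched for age, region, extraction and, ideally, tau variant. Nothing in that lane can be human Aβ.
2. Add APP-only, wild-type and synthetic Aβ lanes to show which signals follow APP and that detection works.
3. Omit the primary on a duplicate containing the tau-only sample, because IgG heavy chain runs near 50 kDa.
4. Stain another duplicate for total human tau to compare migration and abundance. A control with less tau than your samples may be misleadingly blank.
5. Record any band shared with the tau-only lane as unidentified. Subtraction is invalid because lines express different amounts of tau.
6. Resolve its identity by tau versus mock immunodepletion and Aβ end-specific antibodies, since size cannot separate the candidates.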